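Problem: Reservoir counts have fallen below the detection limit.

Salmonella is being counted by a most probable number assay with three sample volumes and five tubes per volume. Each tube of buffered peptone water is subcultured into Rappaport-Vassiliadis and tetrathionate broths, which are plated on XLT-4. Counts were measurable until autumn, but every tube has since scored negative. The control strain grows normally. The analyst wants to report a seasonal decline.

Test the peptone tubes themselves first. Both broths can miss waterborne Salmonella for months while a healthy control still grows. At BSL-2, streak each incubated peptone tube directly onto XLT-4 on transfer day, alongside the usual subcultures. Incubate at 37°C, read at 24 and 48 hours, and confirm suspects by agglutination or PCR. Count a tube as negative only if this plate and both broths are negative. Evidence for the gain is limited, so calculate counts with and without the added plates, and compare seasons only where the same routes were used.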